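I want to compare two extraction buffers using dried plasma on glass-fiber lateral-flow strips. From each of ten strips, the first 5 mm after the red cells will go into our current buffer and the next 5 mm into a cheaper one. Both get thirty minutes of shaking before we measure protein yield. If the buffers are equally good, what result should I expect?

Donor variation needn't worry you, since each pair comes from one strip.

However, each treatment always gets its own location, and anything that varies with location will be attributed to treatment. Ships surveying plankton may fall into this trap: their records can miss regional warming, possibly because later voyages cross colder waters.

Your current buffer gets the richest spot. Expect the cheaper one to look roughly a third worse, and to be rejected unfairly, although the size needs confirming on your device. For unknown reasons, the first 5 mm can yield nearly double the protein per area of the remaining zone.

Give each buffer separate replicate strips from the same blood. Discard that first band and extract one piece spanning 5 to 20 mm. Compare raw yields, and use total-protein normalization only within each donor and buffer, since normalizing across buffers would erase your answer.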